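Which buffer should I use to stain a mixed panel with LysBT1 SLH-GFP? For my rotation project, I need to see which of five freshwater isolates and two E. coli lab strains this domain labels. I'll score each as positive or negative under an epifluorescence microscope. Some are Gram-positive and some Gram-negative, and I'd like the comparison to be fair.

Most people would add EDTA across the board to equalize wall access, but that hides some binders. Your probe labels E. coli BL21(DE3) and Geobacillus stearothermophilus without EDTA and labels neither with 10 mM present. Whether your isolates do likewise needs checking. Use two buffers: divide each washed culture between 50 mM Tris-HCl, pH 7.4, and the same with 10 mM EDTA. Stain, wash and image identically, including GFP-only and native-host controls. Count a strain as labeled if either portion lights up, and state which one did.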